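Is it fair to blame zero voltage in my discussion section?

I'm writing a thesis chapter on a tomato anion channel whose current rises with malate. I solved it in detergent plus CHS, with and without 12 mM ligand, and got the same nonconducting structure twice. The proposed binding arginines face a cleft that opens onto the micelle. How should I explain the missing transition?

Invoking voltage is customary, but it overlooks a possible competitor in both samples. Cholesteryl hemisuccinate can enter such clefts, bind the arginines through its succinate, and seemingly lock in lipid-blocked states. That is inferred from just one channel, so test yours. Repeat the whole purification without CHS, collect data with and without malate, and use focused classification without symmetry to separate lipid-filled pores from clear ones. Turn to voltage if nothing changes. For now, write only that you detected no ligand-dependent change with CHS present.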